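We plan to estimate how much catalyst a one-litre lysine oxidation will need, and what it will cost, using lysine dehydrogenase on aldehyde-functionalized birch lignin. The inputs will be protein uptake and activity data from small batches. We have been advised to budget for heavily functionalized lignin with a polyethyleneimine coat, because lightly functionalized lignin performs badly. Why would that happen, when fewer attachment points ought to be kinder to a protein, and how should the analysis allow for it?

Rationale. With this enzyme, densely functionalized lignin gives roughly thirty times the activity of sparse lignin, although both bind nearly all the protein. Polyethyleneimine adds two- to threefold more. The reason is unsettled. The enzyme may unfold on the exposed hydrophobic backbone, which dense groups or a coating would shield. Alternatively, the lignins may differ in porosity, and the polymer may just bind more gently. The preparation works under either explanation, so the costing need not wait for one.

Primary measure. We will assay each washed solid under the intended reaction conditions and calculate recovery as total units on the solid divided by units offered. We will not multiply bound protein by the free enzyme's specific activity. Even dense lignin retains only a small fraction of that activity, so the result would badly understate the catalyst needed.

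Projection. Catalyst mass will equal the units required divided by measured units per gram. Enzyme to be purchased will equal the units required divided by recovery. We will base the budget on coated lignin at about 1.5 mmol/g aldehyde, using its measured activity in both calculations.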